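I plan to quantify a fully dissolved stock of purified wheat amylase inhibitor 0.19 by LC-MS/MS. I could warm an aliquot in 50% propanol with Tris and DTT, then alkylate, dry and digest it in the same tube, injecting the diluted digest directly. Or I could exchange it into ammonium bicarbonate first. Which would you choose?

Solvent treatment before measurement makes me ask what gets thrown away, since any separation can take target with it. Washing salt from soil minerals, for instance, also sends carbon down the drain.

With flour, hot propanol extraction followed by acetone precipitation can return less 0.19, 0.53 and WASI than bicarbonate, even when bulk recovery is excellent. Reports conflict and the responsible step is unknown, so compare both if you move on to flour.

But losing protein to a discarded fraction requires such a fraction. Your inhibitor starts in solution, and you leave no residue and decant nothing. Buffer exchange would only introduce a separation. Use your single-tube procedure with your normal calibration.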